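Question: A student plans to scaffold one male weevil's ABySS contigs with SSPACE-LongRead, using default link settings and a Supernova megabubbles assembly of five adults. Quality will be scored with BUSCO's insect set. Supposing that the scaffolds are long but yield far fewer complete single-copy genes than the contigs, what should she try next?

Model answer: She is combining two sources, one of which describes much of its subject twice over. When content passes between sources, the result can be as repetitive as the worse one, whatever the quality of the better. Megabubbles output includes both haplotypes, so her genes have probably moved into the duplicated category. Tuning link settings would leave that source untouched, and annotation would overcount genes.

She should run BUSCO on both inputs and every intermediate to locate the duplication, since a redundant guide can double many or most BUSCOs from clean contigs. She should then rebuild with one pseudohap2 pseudo-haplotype from a single weevil. That replacement needs vetting for residual alleles, which show as duplicated BUSCOs, half-normal depth and length above the animal's k-mer estimate. If it fails, she should run Purge Haplotigs and vet it again.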